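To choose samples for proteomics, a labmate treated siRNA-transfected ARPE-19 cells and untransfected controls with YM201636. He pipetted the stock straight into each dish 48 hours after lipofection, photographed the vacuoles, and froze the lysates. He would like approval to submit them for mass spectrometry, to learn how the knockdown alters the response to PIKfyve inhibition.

Review: I recommend making new lysates. Only the knockdown dishes contained transfection reagent, which can make YM201636 precipitate. The groups may therefore differ in drug exposure, and proteomics would present that as a knockdown effect. Neither the two-day interval nor the presence of vacuoles establishes that the doses were equal.

Next time, he should remove the spent medium and give every dish, including vehicle controls, at least three gentle washes with warm, drug-free complete medium. About 2 mL per wash suits a 35 mm dish, and the cells must stay wet. One replacement would leave residue. He should then add inhibitor prepared in unused medium, with dose and duration established in washed ARPE-19 cells.

The evidence for precipitation is an unquantified bench observation, so he should check his own system. He can compare treated and vehicle-treated transfected dishes for crystals after dosing and before photography, and test whether mock-transfected cells vacuolate as strongly as untransfected cells. Crystals or a blunted response would warrant another run with further washes before submission.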